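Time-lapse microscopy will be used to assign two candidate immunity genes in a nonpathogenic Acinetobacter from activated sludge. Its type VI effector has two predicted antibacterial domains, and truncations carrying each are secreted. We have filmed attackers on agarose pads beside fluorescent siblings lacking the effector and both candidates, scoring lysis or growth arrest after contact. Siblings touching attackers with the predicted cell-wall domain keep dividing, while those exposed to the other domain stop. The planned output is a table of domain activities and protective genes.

We will also film a second species, chosen for sensitivity to the cell-wall domain expressed in its periplasm. Siblings may withstand an active, delivered domain despite lacking immunity, so more sibling footage could still miss that pair. This is sparsely documented, and the new films will test it. Attackers will lack all other antibacterial effectors but retain secretion, making damage attributable to the supplied truncation. Within each species, we will compare damage per contact among prey expressing neither, either or both candidates, assigning a partner where only one gene protects.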